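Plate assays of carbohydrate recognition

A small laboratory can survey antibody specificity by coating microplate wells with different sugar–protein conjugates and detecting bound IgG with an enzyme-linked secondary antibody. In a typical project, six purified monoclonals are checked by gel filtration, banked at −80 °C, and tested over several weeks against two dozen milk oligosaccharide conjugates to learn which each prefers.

Add 0.2 M trehalose or 1% bovine serum albumin, as final concentrations, before banking the antibodies in single-use aliquots. IgG frozen in buffer alone can develop convincing false preferences while still looking normal by gel filtration. Quality must therefore be judged on the plate. Because this effect is documented on microarrays, find your own susceptible coatings by testing a protein-specific control IgG both fresh and after repeated unprotected freezing. Include any coatings that gain signal in every run, and retest antibodies that bind only those using fresh material.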